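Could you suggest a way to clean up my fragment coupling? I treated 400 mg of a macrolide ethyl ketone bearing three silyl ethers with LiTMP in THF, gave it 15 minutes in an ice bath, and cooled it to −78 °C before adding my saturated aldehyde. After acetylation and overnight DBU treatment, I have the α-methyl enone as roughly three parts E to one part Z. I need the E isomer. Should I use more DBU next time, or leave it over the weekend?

Drop the ice bath first. Enolizing such ketones above −30 °C can leave about 25% Z after elimination, and neither recooling nor extra DBU reliably repairs that. Warming may alter which aldol diastereomers form, though this is unproven.

On a small portion, add 2 equivalents of LiTMP at −78 °C and stir for 30 minutes. Warm only to −50 °C, measured internally, for 20 minutes, then return to −78 °C for the aldehyde. Keep your acetylation and elimination unchanged, and integrate the crude β-vinyl signals to check the improvement before scaling up.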